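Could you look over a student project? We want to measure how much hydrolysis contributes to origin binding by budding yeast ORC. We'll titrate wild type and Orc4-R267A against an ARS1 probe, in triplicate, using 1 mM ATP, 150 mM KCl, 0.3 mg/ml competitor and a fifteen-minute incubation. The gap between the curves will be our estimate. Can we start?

Your estimate assigns everything that a mutation does to the one activity it was designed to remove. Because a protein's activities lean on common structures, such estimates tend to run high. Stripping the aromatic residues from TDP43's disordered segments, for instance, makes its droplets seem necessary for splicing, when two of the lost residues help splicing independently.

In your design, any direct harm to DNA binding would be booked as a contribution from hydrolysis, and triplicates would only make the error more precise.

R267A does such harm. Its reputation for normal binding comes from footprinting at 50 mM KCl and 0.08 mg/ml competitor. In your buffer, expect ATP to lift wild-type binding about sevenfold below saturation, while the mutant stays near the nucleotide-free level.

Please change the main comparison to wild type with ATP against wild type with ATPγS, which should give similar binding. Add a nucleotide-free series, treated with apyrase before ORC goes in, and normalise bound fractions to wild type with ATP on the same gel. If you keep the mutant, don't attribute its shortfall to hydrolysis wherever wild type with ATPγS succeeds.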